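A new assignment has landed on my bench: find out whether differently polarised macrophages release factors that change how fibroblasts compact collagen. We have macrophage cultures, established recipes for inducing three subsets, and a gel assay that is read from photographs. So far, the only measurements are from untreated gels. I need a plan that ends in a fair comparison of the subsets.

Ordinarily I would replace the polarising medium after a day and collect over the next, but that throws away the opening surge of M1 cytokines. TNF-α, IL-1β and IL-18 can nearly vanish, leaving the subsets looking interchangeable. Simply using the earlier medium confounds secretion with LPS/IFN-γ. I need to preserve the early signals while separating them from the inducers.

1. I'll harvest at 24 hours, centrifuge and store at −80°C. This is the sample everything depends on. I'll refeed without inducers and harvest again at 48 hours.
2. In both harvests from three or more independent batches, I'll quantify TNF-α, IL-1β, IL-18, IL-8, MCP-1, TGF-β, IL-12 and the inducing cytokines. IL-6 is worth adding, particularly for primary cells.
3. If the subset signatures last, the second harvest may do. Otherwise, I'll make a recombinant copy of each subset's mean early profile in fresh medium, minus inducers.
4. I'll incubate each set of inducers in medium without cells for 24 hours to allow comparable decay.
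5. Once the gels have set, they will get plain medium, early harvest, inducers, copy, or copy with inducers.
6. Serum must match within comparisons. I'll try the copies at 2.5% and 10%, preferring 2.5% because serum drives compaction and can hide effects.
7. I'll take images at 24, 48 and 72 hours, since differences may emerge late. Percentage compaction is 100 × (1 − area/initial area).

My first question will be whether copy with inducers acts like the early harvest. If it doesn't, I'll look for missing factors or incorrect active doses. If it does, the copies alone estimate the paracrine differences. Early harvest versus inducers will tell me whether carryover could account for the activity.

The evidence behind this is slim, which is why I'm checking timing myself. My claims must also exclude vesicles, lipids, unmeasured proteins and feedback between the cells.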